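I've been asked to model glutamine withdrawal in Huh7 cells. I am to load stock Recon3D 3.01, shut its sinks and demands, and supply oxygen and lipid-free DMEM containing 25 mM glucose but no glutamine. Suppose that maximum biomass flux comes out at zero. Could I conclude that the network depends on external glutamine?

I'd be taking away two things together: the nutrient and the model's built-in sources. Such sources can cover for a missing connection, and then their removal looks exactly like starvation.

Version 3.01 has such a break. Its phospholipids are built from Rtotal, Rtotal2 and Rtotal3, stand-in acyl groups that it can't make from real fatty acids. A triglyceride sink normally provides them. With that shut, I'd get zero even with abundant glutamine, so I'd be blaming an amino acid for a lipid gap.

I need a growing control, and that means repairing the network. I'll add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with reversible links from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA. I'll check that each donor can be made, avoiding the linoleate isomer, and that closing all uptake leaves no ATP or carbon production. When complete DMEM supports growth, I'll withdraw glutamine.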